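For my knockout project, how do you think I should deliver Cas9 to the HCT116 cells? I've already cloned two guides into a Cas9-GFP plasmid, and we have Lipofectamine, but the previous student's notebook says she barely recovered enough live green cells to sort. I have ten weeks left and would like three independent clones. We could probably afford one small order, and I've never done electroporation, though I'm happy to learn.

I'd spend the order on Cas9 protein and synthetic sgRNAs and electroporate them, provided you can borrow a machine and cover its consumables. This is usually gentler and more efficient than plasmid, and needs no GFP sort.

For a 10 µL Neon tip, incubate about 10 pmol Cas9 with 20 pmol sgRNA for 15 minutes at room temperature, add 100,000 to 200,000 cells and use the manufacturer's HCT116 settings. Ask a regular user to join your first run, and keep three separate pools so your clones are independent.

While the order ships, try your plasmids, since HCT116 normally transfects well. Use 2 µg endotoxin-free DNA per well of a six-well plate at 70% confluence, change the medium after six hours and sort at 48 hours. A few hundred live green cells is enough for cloning, so this is also your fallback if electroporation proves too expensive.

Lipofection can trigger apoptosis, so the caspase inhibitor Q-VD-OPh may give you more live green cells. If you can borrow or afford some, keep it at 100 µM from 20 minutes before transfection until sorting. Its benefit for HCT116 cloning is uncertain, so compare yield and colony growth with matched DMSO.

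Check editing at day three by Sanger sequencing with ICE or TIDE, then seed one or two 96-well plates per pool at 0.5 cells per well and freeze the rest. Allow two weeks for delivery and editing, three for colonies and two for genotyping and a western, leaving three spare.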